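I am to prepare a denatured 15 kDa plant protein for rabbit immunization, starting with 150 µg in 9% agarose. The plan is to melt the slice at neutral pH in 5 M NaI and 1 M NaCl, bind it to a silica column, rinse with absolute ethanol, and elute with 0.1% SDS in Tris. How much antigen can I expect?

I see a method built for one kind of molecule being lent to another, hot step included. The newcomer may react where the original was stable, and so reach the column in a state that won't wash off again.

DNA tolerates this melt. Protein apparently binds afterwards but elutes poorly, perhaps because it oxidises and crosslinks. So I should expect well under 150 µg, and I'd probably throw away the rest with the column.

To get it back, I have to act before the tube is warmed, as reductant in the eluent alone isn't enough. I'll add fresh β-mercaptoethanol to about 1% along with the salts, whose concentrations are already right. Since this protein is small, I'll also take the pH just under 5 to help binding a little. Then I'll heat only until the slice dissolves, and budget provisionally for about 100 µg.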